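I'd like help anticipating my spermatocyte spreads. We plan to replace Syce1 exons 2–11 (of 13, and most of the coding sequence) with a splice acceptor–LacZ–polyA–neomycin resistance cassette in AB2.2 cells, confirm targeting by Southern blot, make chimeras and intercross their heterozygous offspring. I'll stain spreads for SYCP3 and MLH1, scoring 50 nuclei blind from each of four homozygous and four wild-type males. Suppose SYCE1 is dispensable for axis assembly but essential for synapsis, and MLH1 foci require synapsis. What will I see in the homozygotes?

SYCP3 staining reports chromosome axes, so it should persist whether or not they synapse. MLH1 foci mark maturing crossover sites, and I need to consider what could restore or hide them.

Could splicing from the neomycin cassette into exons 12 and 13 leave useful SYCE1? Such a transcript is conceivable, but it would have to be translated into a fragment that supports synapsis despite lacking most of the protein. That is very unlikely, so I expect a functional null.

Could MLH1 be absent simply because I am looking at early cells or failed staining? Normal zygotene nuclei also lack foci, and mutant cells will probably die around the pachytene stage. Scoring nuclei with complete axes, alongside wild-type slides stained in parallel, largely handles this, although absent foci alone cannot separate a direct requirement from arrest.

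In the homozygotes, I expect continuous SYCP3 axes that remain unsynapsed, up to 40 per nucleus, with homologues often aligned side by side but separated by a gap. There should be essentially no axis-associated MLH1 foci and no normal pachytene or diplotene nuclei. Wild-type pachytene cells should show 19 synapsed autosomal pairs plus the XY pair, with roughly 20–25 MLH1 foci.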